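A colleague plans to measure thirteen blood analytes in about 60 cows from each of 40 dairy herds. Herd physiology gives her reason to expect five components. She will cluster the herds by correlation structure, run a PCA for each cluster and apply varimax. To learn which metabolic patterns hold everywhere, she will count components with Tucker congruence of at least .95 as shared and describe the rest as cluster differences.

The last step would report differences that may not exist. When only some components are shared and noise is moderate, exactly shared ones nearly always miss .95 after varimax. Rotating to maximal congruence still loses about half.

She should standardize within herds and fit them together by common and cluster-specific simultaneous component analysis, which gives some components one set of loadings everywhere and lets the others vary by cluster. For each model, she should keep the best of 25 random starting partitions plus one from the all-specific model.

With five components and the cluster count fixed, she should record explained variance R(s) for one to five specific components and maximize [R(s)−R(s−1)]/[R(s+1)−R(s)]. That ratio cannot select either end, so she also needs the whole curve, including the all-common model.

Her known total matters. On simulated data, expect the right shared count nearly nine times in ten with it, and about half the time with a scree-chosen total. Merely similar components can still pass as common.

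I recommend replacing her cut-off rule and reporting as shared the components still common where the curve flattens.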